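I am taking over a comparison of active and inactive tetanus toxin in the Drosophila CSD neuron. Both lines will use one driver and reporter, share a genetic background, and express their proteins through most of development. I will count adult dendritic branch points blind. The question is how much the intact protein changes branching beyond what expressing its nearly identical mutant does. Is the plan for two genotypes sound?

The usual two-group comparison falls short when the inactive line stands in for a normal fly. That line can slightly alter this neuron's branching, on scant evidence and for no known reason, and a shared shift could hide a subtle departure from normal.

My question, however, is what the intact protein adds beyond the mutant. Anything the two have in common is exactly what I want subtracted, so a reporter-only group would not change my estimate. The plan is sound. I will run the two genotypes and report their difference with a confidence interval.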